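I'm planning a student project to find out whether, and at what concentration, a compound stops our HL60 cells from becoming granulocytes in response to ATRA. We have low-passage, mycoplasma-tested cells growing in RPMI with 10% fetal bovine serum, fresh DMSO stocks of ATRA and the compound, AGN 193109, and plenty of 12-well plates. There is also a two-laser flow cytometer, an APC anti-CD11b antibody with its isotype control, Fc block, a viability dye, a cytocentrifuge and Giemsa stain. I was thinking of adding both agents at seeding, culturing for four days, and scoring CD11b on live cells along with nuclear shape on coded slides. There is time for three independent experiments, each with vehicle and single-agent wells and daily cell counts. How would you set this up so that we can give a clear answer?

Your outline suits the question, since four days of ATRA should give a clear rise in CD11b. Nuclear maturation will probably be partial, so indented and banded forms should count alongside segmented ones.

The main risk is that fewer CD11b-positive cells could also mean the compound poisons the culture or kills cells as they mature. Your measurements should separate these outcomes. A real block should leave viable cells with round nuclei, growing at least as well as with ATRA alone. General toxicity would show in the compound-only wells, while selective killing should lower live counts and increase death in the combination. I would be less sure of any dose that halts growth without killing, since those cells might simply be too unwell to respond.

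Loss of CD11b alone could also resemble a block, but your coded slides would reveal nuclei maturing regardless. Nonspecific staining is covered by Fc block, the isotype and live gating, and compound fluorescence would show in its single-agent wells. DMSO can itself differentiate HL60 cells, but at around 1%, well above what you need. Crowding should be minor with light seeding, and the daily counts would expose it.

I would go ahead with your design, seeding at about 100,000 cells per ml with DMSO matched at 0.2% or less. Test seven threefold dilutions of the compound with and without 100 nM ATRA, alongside vehicle, ATRA alone, and ATRA plus 1 µM AGN 193109 as the reference block. On day four, scale the CD11b-positive percentage between vehicle and ATRA alone, fit each experiment separately, and report the geometric mean and range of the three IC50 values at that ATRA dose. Call it a block where CD11b and nuclear maturation both fall while viability and live counts hold up. If they fall only as the cultures sicken, your answer is that no block was separable from toxicity.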